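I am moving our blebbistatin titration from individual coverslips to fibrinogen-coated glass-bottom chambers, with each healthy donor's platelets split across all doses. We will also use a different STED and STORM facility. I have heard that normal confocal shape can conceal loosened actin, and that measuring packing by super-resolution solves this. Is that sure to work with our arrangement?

It works for group comparisons, but a new setup has to show that it has the sensitivity. Mild myosin inhibition in human platelets on fibrinogen lowers actin signal per bundle width, dims myosin clusters and enlarges vinculin clusters while leaving fewer localizations in each. Confocal shape stays normal.

Give every donor a vehicle chamber and a 3 μM blebbistatin chamber. Spread for 60 minutes at 37 °C, fix, and stain all chambers together, since labelling differences affect every readout.

On the STED instrument, use 20 nm pixels. Sum phalloidin intensity along profiles crossing bundles at right angles and divide by width, then record the median intensity of thresholded myosin IIA clusters. For vinculin STORM, begin DBSCAN inside adhesions at a 17 nm radius and 15 points, and extract cluster area and localization density.

Look at the control pair first, expecting less actin per width at 3 μM. If that drop is missing, sort out staining and imaging before accepting any dose as harmless. Once it appears, compare each dose with donor-matched vehicle on all three readouts.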